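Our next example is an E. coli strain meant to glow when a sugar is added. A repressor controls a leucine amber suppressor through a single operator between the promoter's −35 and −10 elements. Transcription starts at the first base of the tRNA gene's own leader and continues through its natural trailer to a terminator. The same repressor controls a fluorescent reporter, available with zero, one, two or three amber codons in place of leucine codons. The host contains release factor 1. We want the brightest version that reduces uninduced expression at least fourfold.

Whenever you see a regulated tRNA, ask what is on the front of the transcript. If an operator lies downstream of the start site, it is copied into RNA, and that foreign extension can destroy suppressor activity despite the presence of RNase P. In that arrangement, you would insert a hammerhead ribozyme to cut immediately before the tRNA's first nucleotide.

Now locate our operator. It sits between −35 and −10, upstream of the start site, so it is never part of this transcript. The cell makes an ordinary tRNA precursor with the leader that RNase P normally removes. We can use the cassette as it stands and go straight to choosing a reporter.

Begin by growing replicate cultures of all four versions with and without the sugar. Grow reporter-free cells alongside them to find the background, and include a constitutive suppressor as the usual positive control for the amber reporters. Read the cultures at a similar stage of growth and divide fluorescence by optical density.

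Next, work out two ratios for each amber version. Take the uninduced signal of the zero-stop reporter and divide it by the uninduced signal of that version. This tells you how many times smaller the leak has become. Then take that version's induced signal and divide it by the induced signal of the zero-stop reporter. This tells you how much brightness you have kept.

Why should there be a cost? Release factor 1 competes with the suppressor at every amber codon, so each added stop loses some ribosomes even after induction. With a few stops, be prepared to give up around half your light.

Finally, pick the version with the fewest stops whose first ratio reaches four, and use the second ratio to confirm that it is the brightest qualifier. If an uninduced culture is indistinguishable from reporter-free cells, you have reached the assay's floor, and measuring further improvement takes a more sensitive readout.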